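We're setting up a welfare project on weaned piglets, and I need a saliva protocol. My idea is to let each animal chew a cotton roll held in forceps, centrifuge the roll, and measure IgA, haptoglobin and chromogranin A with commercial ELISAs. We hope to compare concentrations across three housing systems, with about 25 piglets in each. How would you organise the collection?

Settle the collection material for each of your three assays first. Absorbents can lower some protein readings and spare others. In salmon skin mucus, gauze lowers specific IgM, medical wipes lower complement C5, and cotton lowers both. Those preferences may not transfer to pig saliva, so check your own supplies. Using identical rolls in every pen would leave any loss unseen.

1. Collect saliva by gentle aspiration from several pigs, aiming to cover low and high concentrations.
2. Divide each sample equally among your cotton roll, one or two alternative swabs, and a control with no absorbent.
3. Hold and centrifuge all portions identically.
4. Assay all three proteins against standard curves, keeping each sample's portions on the same plate.
5. For every protein and material, calculate recovery as 100 × concentration with absorbent / control concentration.

Try the best candidates on a few piglets too, since chewing differs from loading a tube. If one material gives high, consistent recovery for all three proteins, use it throughout. If none does, collect with separate materials in a fixed order and keep their fluids apart.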